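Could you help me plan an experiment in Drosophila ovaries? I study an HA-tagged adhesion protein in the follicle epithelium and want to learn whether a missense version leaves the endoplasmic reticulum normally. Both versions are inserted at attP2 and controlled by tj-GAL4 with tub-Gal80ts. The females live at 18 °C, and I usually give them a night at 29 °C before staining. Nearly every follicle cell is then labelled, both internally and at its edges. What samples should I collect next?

The usual plan is to induce overnight, assuming that a few hours would show nothing, but this mixes newly made protein with protein that has long since arrived. It can also overshoot the onset considerably. In wing discs, two hours of Gal80ts release can be enough to detect tagged Notch in individual, widely spaced cells, while it still occupies perinuclear endoplasmic reticulum (ER). That is the starting state you want for a single-cell pulse-chase. The evidence is qualitative and does not cover ovaries or your protein, so begin with a pilot.

1. **Try the short pulse.** Move females from 18 °C to 29 °C for two hours and fix their ovaries immediately. Process unshifted siblings too, to check for leaky expression.
2. **Hunt for individual cells.** Use a high-power objective and image from the apical to the basal surface. A mostly dark epithelium with occasional positive cells is a useful result. Estimate background from cells outside the driver's domain.
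3. **Tune the duration.** Add time if there are no positives, and cut it if they form continuous patches.
4. **Establish the origin.** Co-stain for Calnexin, because early ER puncta can pass for endosomes.
5. **Run the chase.** Return pulsed females to 18 °C and dissect after one, two and four hours, comparing egg chambers of the same stage. As a rough guide, Notch reaches the Golgi at one hour, the apical membrane at two, and endosomes by four. Your protein may need other intervals.
6. **Verify the progression.** Use Golgin84 for the Golgi, a membrane marker for the surface, and Rab5 and Rab7 for endosomes. Make sure the normal protein passes through its compartments in sequence.
7. **Compare both attP2 lines together.** If the missense protein remains with Calnexin after the normal one has reached the surface, that supports a gross exit defect. Similar images would still leave room for a modest delay.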